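A rule drawn from familiar examples can reject the unfamiliar ones worth discovering. Yeast amyloids, a kind of protein aggregate, usually smear on a detergent gel and dissolve when boiled. Demand that pattern and you miss those that appear only after boiling, probably because heat fragments assemblies too big to enter the gel.

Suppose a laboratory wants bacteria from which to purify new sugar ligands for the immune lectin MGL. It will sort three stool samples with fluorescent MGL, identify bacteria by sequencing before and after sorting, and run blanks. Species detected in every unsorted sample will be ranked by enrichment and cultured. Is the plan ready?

This plan also insists that a candidate be visible before the treatment that could reveal it, which excludes real but initially hidden cases. The unsorted sample corresponds to the unheated one, and sorting to boiling, although sorting works by concentrating cells. Useful sources of sugars could be thrown away.

The plan needs a second list, containing species undetected beforehand but recurring in the lectin-positive fractions. They cannot be given meaningful enrichment scores, yet they can bind specifically, even if they look like strays from skin or water. Because reagent DNA also recurs, the laboratory should demote those at similar levels in blanks. It should then grow candidates from both lists individually, and purify sugars from those whose staining is inhibited by 100 mM GalNAc, a competing sugar, and by 10 mM EGTA, which sequesters calcium.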